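Reactions used to detect molecules can also create new ones. Maleimide dye, intended for a protein's cysteine, slowly attaches to amines during long incubations, even when the cysteine is blocked. The resulting probe still responds in binding assays, so only locating the dye establishes what was made.

Similarly, PCR of unspliced plant bZIP60 template yields a little product of the spliced size, probably because of a double hairpin. The peak is reproducible, and template-free controls stay clean. In both cases, a by-product survives the obvious quality check.

**Worked case**

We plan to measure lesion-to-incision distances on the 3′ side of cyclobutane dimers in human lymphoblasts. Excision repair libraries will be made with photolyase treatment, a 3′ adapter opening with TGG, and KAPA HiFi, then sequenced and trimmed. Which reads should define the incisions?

Amplification stands between molecule and measurement, and may contribute forms that the cells never made. As dye settles for an amine, the primer probably settles for an insert's TGG, allowing KAPA HiFi to amplify unligated fragments. Trimming removes those bases. Like the false splice product, the shortened read looks authentic, but it understates the distance and acquires a spurious downstream motif.

Perfect alignment is therefore insufficient. Examine the three genomic bases following each read, grouped by length. If TGG is overrepresented, reject matching reads throughout. Then locate lesions using reads whose only mismatch is a cytosine-to-thymine deamination. In short reads, the excess lying 1–3 nucleotides from the 3′ end should shrink.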